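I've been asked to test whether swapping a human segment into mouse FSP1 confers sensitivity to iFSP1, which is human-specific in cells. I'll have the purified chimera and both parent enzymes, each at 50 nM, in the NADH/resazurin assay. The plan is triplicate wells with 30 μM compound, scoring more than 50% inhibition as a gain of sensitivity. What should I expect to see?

The word "gain" assumes that my starting protein has no sensitivity, and the evidence for that comes from cells. Purified enzymes can show a much less absolute distinction. If I dose high enough to affect the supposedly inert parent, a variant can score positive without having changed at all.

So I could credit the swapped segment with something mouse FSP1 already does, or blame the mouse control for being impure. The relevant fact is that iFSP1 inhibits purified mouse enzyme in this assay, with an IC50 of about 13 μM, against 0.33 μM for human. Nobody knows why. I should expect about 70% inhibition of mouse and 99% of human, so even a chimera that behaves exactly like mouse would pass.

I'll first titrate both parents over 0.01–100 μM, as far as solubility permits, with substrates held constant. Then I'll score near 2 μM, where mouse should keep about 86% of its activity and human about 14%. My own parental curves will set the limits, and I'll claim a gain only if the chimera's full curve shifts reproducibly towards human.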